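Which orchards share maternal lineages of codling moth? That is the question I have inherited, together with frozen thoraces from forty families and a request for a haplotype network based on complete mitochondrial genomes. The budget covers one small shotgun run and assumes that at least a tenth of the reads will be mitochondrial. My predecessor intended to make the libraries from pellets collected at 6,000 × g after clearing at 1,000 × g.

My network needs coverage those pellets probably can't deliver. Nuclear DNA from moth thorax slips through the clearing spin and sediments at 6,000 × g, cancelling any enrichment. I'll reject that pellet and harvest its supernatant at 13,000 × g.

Codling moths may separate differently, so I'll first try 2,000, 4,000, 6,000 and 8,000 × g for the discard spin, checking both pellets against homogenate by mitochondrial and nuclear qPCR. I'll use the cleanest final fraction with adequate DNA, and make sure pilot reads reach our budgeted tenth before committing all forty families.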